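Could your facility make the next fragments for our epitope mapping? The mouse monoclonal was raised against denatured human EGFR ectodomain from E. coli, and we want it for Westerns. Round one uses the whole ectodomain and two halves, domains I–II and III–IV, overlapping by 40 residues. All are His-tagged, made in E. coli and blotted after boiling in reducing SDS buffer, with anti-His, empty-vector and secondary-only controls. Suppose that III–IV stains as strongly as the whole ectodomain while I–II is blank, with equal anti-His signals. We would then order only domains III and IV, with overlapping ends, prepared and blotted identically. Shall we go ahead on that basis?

The antibody was raised against denatured protein from E. coli, and it will be used on denatured protein, so the likely target is a short linear stretch of sequence. That matters because native EGFR ectodomain is glycosylated and rich in disulfides, and bacterial fragments could easily mislead me about an antibody that needed the fold. Here the immunogen had no mammalian glycans, and the supposed result already shows binding after boiling and reduction. Splitting III from IV should therefore remove no structure that the antibody needs.

Could the blank I–II lane reflect poor expression or transfer? Equal anti-His signals rule that out well enough. The same lane argues against recognition of the tag, since it carries as much tag and does not stain. The empty-vector and secondary-only controls cover bacterial proteins and nonspecific detection. With III–IV staining as strongly as the whole ectodomain, I have no sign that the first half contributes anything necessary.

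The junctions deserve a moment's thought. A linear epitope is usually much shorter than 40 residues, so one spanning the first boundary would be intact in at least one half, and one lying wholly within the overlap should have lit up both. The next pair also has overlapping ends, which deals with the same issue at the III/IV boundary. If both new fragments stain, that would point to their shared sequence and narrow the map usefully. Smaller pieces might express differently, but domains of roughly 15 to 20 kDa are routine to blot, insolubility hardly matters in SDS, and the same anti-His control would expose a missing product.

Ordering domains I and II separately would only subdivide a region already shown to be negative, and mammalian expression would add cost without helping to locate this epitope. Given the round-one result as described, I would go ahead with just domains III and IV, with overlapping ends, prepared and blotted in the same way.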